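When you benchmark ORF callers or count the genes they recover, the rule for matching predictions to genes can decide the result. On bacterial ribosome profiling (Ribo-seq) data, Ribo-TISH at default settings, filtered to the best call per start codon, often reports short fragments nested within genes, and some other callers do too. Accepting any overlap counts these fragments as recovered genes. For Ribo-TISH, sensitivity is roughly tenfold higher at 1% reciprocal overlap than at 70%.

Loose matching inflates recovery because it ignores length. A shared stop codon does not show recovery either, because even a tiny in-frame nested ORF ends at its gene's stop. Why the fragments arise is unsettled. Weak three-nucleotide periodicity in bacterial data is one possible explanation, and the way the caller is configured and its output filtered is another. The following scoring works in either case.

1. Count a gene as recovered only when one prediction on the same strand covers at least 70% of it, and the gene covers at least 70% of that prediction. With coding-region coordinates of translated genes, count matches using `bedtools intersect -u -s -f 0.7 -r -a genes.bed -b predictions.bed | wc -l`. If reading frame matters, also require a shared stop.

2. Score the same predictions with `-f 0.01` and `-f 0.9`, and compare sensitivities. If you normally match by stop codon, compute that score too. A value well above the 70% result means that stop matching is crediting calls of the wrong length.

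3. If sensitivity falls steeply between 1% and 70%, view some genes that pass only the loose threshold. Short nested calls mean truncation, while neighboring or overlong calls mean a different mismatch.

The 70% threshold is a practical convention. It rejects short fragments, but does not repair the predictions or validate exact start sites.

Ribo-TISH's truncation occurs in E. coli, Listeria monocytogenes, Pseudomonas aeruginosa and Salmonella Typhimurium. Don't assume that it carries over to tuned settings, strongly periodic libraries or eukaryotic data; run the comparison there first.

Some callers, including DeepRibo, have nearly the same area under the precision-recall curve at all three thresholds, but check that their gene counts agree too. A shared stop is enough when a tool only classifies annotated ORFs without changing their coordinates, or when you ask only whether anything was called in a gene's frame.

To claim that genes were recovered, report sensitivity at 70% reciprocal overlap, and rely on a simpler rule only after confirming that it agrees for your caller.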